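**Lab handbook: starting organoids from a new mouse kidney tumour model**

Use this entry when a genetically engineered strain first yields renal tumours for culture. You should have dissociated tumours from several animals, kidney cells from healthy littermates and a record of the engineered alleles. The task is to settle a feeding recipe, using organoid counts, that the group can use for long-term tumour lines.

1. Prepare complete medium and versions each lacking one supplement, because engineered alleles cannot reliably tell you what cells need.
2. Seed tumour and healthy cells equally in all versions, since normal tubule cells accompany tumours and can outgrow them.
3. Normalise two-week counts to each sample's complete-medium count, so that plating efficiency cancels.
4. Adopt omissions that spare tumours but suppress healthy cells, as only these enrich. For adult human renal carcinoma, EGF stays while A83-01 and R-spondin1 go. Mice need their own test.
5. Passage repeatedly in the final recipe, because individually dispensable supplements may substitute for each other.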